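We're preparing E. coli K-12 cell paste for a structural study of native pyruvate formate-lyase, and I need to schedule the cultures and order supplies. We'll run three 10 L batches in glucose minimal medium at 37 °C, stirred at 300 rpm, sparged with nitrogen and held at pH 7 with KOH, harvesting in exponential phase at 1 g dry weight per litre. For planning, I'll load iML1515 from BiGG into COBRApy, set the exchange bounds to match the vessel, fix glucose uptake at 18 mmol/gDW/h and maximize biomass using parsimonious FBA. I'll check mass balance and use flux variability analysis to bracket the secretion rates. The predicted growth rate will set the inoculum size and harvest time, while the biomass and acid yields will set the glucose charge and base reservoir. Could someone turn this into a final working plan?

With glucose uptake fixed, predicted growth depends heavily on how much ATP the model charges for making and maintaining cells. It is worth asking whether that charge was calibrated in anything like your vessel. It was fitted aerobically, so it can absorb errors in respiratory efficiency that have no bearing on fermentation. Only comparison with real cultures reveals the consequence: fast anaerobic K-12 tends to need roughly a third of the default maintenance. Your calculation therefore risks a late harvest and inflated glucose and acid estimates, although not every laboratory finds this.

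Grow one small culture first with your medium, gas and pH control, measuring dry weight, glucose and base addition. For a preliminary forecast, try growth-associated maintenance near zero and a constant cost around 20 mmol/gDW/h, varying both. Then schedule the three batches from the measured rate, using time equal to ln(final density/starting density) divided by that rate. Scale the measured glucose and KOH use to 30 g of cells, add half again, and harvest under nitrogen.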